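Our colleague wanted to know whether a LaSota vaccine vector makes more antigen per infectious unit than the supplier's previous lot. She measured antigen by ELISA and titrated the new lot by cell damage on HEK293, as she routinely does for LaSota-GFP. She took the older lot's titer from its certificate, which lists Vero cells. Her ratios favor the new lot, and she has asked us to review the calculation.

The two denominators come from different cell lines. On HEK293, a vaccine construct may merely round isolated cells, so missed wells depress the titer and inflate antigen per infectious unit. Good performance with GFP offers no protection, because visibility depends on construct and medium. She should retitrate both lots together on adherent Vero in serum-free VP-SFM with 1 µg/mL TPCK-trypsin, scoring aggregates and monolayer disruption against matched mocks on days 4 and 7. DF-1 may show nothing. The bias is uncertain for her construct, so she should recalculate both ratios before claiming an improvement.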